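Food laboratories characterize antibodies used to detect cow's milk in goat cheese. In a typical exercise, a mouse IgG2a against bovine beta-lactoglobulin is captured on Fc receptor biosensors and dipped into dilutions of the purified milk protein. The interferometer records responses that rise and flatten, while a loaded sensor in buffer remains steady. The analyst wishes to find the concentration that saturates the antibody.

Flatness alone does not establish equilibrium. Antigen binding can accelerate an antibody's release from its receptor, canceling further signal gain while the buffer reference stays stable. Evidence for Fc receptors is sparse, so check the pair directly. Expose equally loaded sensors to the highest antigen concentration, an unrelated protein and buffer, and include an unrelated antibody with antigen. Continue well past the plateau; five to ten minutes can suffice. If only the matching pair's raw signal declines faster than the reference, repeat the titration with the antibody covalently immobilized.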